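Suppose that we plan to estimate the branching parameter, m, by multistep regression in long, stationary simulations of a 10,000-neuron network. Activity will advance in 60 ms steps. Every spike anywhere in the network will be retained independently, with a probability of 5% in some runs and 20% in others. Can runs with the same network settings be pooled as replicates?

The runs differ in how much activity is observed. If that quantity feeds into a score, pooling will mix a measurement artefact with real variation. Calcium imaging has this problem: summing spikes from a fixed subset of neurons into slow frames underestimates m, especially below roughly 100 cells.

The bias needs the same restricted set of cells to be watched throughout. Here every neuron can contribute, and each spike is kept or lost at random. This is the sampling that multistep regression is built to tolerate. It changes the amplitude of the curve of regression slopes against lag, but leaves the decay that determines m intact.

The runs can therefore be pooled. Use all retained spikes, fit each run over a common lag range with its own amplitude, and average the resulting values of m.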